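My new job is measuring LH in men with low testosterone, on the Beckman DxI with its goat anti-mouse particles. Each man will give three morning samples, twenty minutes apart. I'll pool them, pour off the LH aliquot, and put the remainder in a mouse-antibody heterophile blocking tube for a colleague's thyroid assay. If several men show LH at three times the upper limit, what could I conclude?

Catching a single pulse is the obvious worry, but pooling spaced draws smooths that out.

Blocking tubes and this analyser in one protocol make me pause, because an additive that an assay can bind may distort its readings. These tubes falsely lift a minority of Beckman LH results 2- to 40-fold while leaving Roche steady, probably because their mouse antibodies interact with the particles.

That requires blocker in the liquid being measured. My aliquot is poured off beforehand and never meets it, so the tubes can't explain a high value. I'll run LH as usual, and read a marked elevation alongside low testosterone as pointing to primary testicular failure.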